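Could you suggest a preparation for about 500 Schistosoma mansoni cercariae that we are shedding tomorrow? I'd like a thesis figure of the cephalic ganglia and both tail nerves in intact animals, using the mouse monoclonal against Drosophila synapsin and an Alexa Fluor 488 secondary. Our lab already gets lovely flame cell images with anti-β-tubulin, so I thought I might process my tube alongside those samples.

Process yours separately, because flame cell preparations may include Proteinase K, and synapsin staining tolerates it poorly. Those lovely images say little about nerves: flame cells keep their tubulin signal after a brief digestion that often strips it from neurons.

Bring your suspension to 4% formaldehyde and fix for 2 hours. Rinse, soak for 20 minutes in 1% SDS in PBS, rinse again, then block and stain. Use no protease, even if the tail nerves look weak. Digesting to improve access would probably destroy the epitope you are trying to reach.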